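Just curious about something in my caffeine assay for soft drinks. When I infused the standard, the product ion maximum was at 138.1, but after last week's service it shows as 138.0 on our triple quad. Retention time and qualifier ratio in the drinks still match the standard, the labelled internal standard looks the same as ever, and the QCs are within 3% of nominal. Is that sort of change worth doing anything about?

No, that's normal, and you can carry on with the method as it is. The caffeine fragment is at about m/z 138.07, so a shift of just a few hundredths can change the displayed maximum from 138.1 to 138.0. Small movements like that are expected when the mass axis is recalibrated during a service.

At unit resolution, the peak is about 0.7 wide at half height, so even a full 0.1 offset costs little signal. Your matching retention time and qualifier ratio, steady internal standard and QCs within 3% all show that the assay is working.

I'd leave the transition at 138.1 and put a line in the instrument log. It would only deserve another look if:

- The maximum keeps moving, or falls outside your instrument's mass tolerance, typically around 0.1 to 0.2 from the true value.
- Absolute areas for both caffeine and the internal standard drop noticeably, which ratio-based QCs can hide.
- Qualifier ratios or QCs begin trending towards their limits.

In that case, run the manufacturer's mass calibration check before editing the method.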